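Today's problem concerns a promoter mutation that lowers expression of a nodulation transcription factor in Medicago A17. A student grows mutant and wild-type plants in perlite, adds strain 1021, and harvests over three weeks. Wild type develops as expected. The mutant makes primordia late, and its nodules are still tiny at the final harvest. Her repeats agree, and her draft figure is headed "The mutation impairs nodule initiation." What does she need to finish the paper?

Above all, she needs another bacterial partner. Although 1021 is popular, it is less effective on A17 than Sinorhizobium medicae WSM419. With a suboptimal strain, a partly working gene can appear to fail earlier and more severely, masking its later jobs. Punctual wild-type plants do not rule that out, and her repeats all tested the same pairing.

First, she inoculates both genotypes with each strain, side by side and at equal density, adding a null allele if she has one. In an unfamiliar host, she would pick the strain by wild-type shoot dry weight under low nitrogen.

Second, around day 3, she scores root hair curls and infection threads using lacZ- or GUS-marked bacteria. Timely primordia do not guarantee normal threads.

Third, she counts primordia, white nodules and pink nodules separately at roughly days 4, 10 and 18, paced by wild type. She compares genotypes within each strain and then tests whether those differences differ. That is the genotype-by-strain interaction, and her heading depends on it.

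Fourth, at about three weeks, she measures acetylene reduction in nanomoles of ethylene per milligram of nodule per hour. She also reports the proportion of pink nodules, since a handful may fix well while the rest stay white.

Fifth, at about four weeks, she sections pink WSM419 nodules, looking for too few uninfected cells, disordered symbiosomes or excess starch. At about eight weeks, she dries and weighs shoots.

Defects found with both partners can be assigned to the allele in these conditions. Those that change are reported as strain-dependent. If she cannot obtain WSM419, she names 1021, notes its poor compatibility and leaves the stage open.

Remember that support for this effect comes from a single weak allele in one background, with no known mechanism. Her delay might survive the change of partner, and this design lets her find out.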